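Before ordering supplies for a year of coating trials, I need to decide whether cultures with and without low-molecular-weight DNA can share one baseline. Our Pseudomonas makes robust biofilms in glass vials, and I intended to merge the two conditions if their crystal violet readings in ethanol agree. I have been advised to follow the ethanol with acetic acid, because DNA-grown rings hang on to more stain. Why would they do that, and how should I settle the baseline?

The cause is unsettled. A denser ring may take up more dye and release it slowly, or lodged DNA may bind the dye itself. Either way, such biofilms retain more stain when grown with DNA while their ethanol readings stay close to controls, so merging on ethanol alone would hide a difference.

After ethanol, drain both sets of vials, elute with 5 mL of 10% v/v acetic acid for 1 hour and read at 570 nm. Compare the conditions within each solvent. Expect a higher acid reading with DNA, and order enough for two separate baselines.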